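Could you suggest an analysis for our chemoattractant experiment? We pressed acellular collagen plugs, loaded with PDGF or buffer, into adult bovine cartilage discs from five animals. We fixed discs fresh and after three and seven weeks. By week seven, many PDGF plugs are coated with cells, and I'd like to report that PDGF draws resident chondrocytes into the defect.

That claim depends on the state of the cartilage beside each plug. Cultured cartilage loses its surface and apparently frees cells as it does, so a coated plug may simply mark a deteriorating disc.

Read erosion and colonization together in every blinded vertical section, using the fresh discs as your baseline. Grade the entire articular surface as smooth (0), missing its thin lamina splendens (1), moderately eroded (2) or completely lost (3). Strong matrix staining does not prove it intact. Then count cells on the plug, recording interior cells and cartilage outgrowth separately.

Summarize each disc once and plot both measures by treatment and week. Compare counts overall and at similar grades and times, which requires overlapping grades.

Extra cells with worse erosion suggest release. Extra cells with equal or less erosion favor recruitment, or possibly proliferation. Look for emerging cells by scanning electron microscopy, and stain for collagen I before claiming repair.

Findings differ between laboratories, and grade matching is unvalidated, so test the relationship across your five animals.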